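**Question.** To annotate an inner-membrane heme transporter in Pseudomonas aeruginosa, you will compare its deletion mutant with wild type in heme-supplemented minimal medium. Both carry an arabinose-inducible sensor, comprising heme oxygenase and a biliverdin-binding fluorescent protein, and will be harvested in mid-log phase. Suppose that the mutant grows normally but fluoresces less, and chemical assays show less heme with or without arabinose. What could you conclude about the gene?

**Model answer.** Every culture contains a measuring device that acts on the quantity measured. Such a device can move the baseline even in healthy controls. Bafilomycin, used to measure cellular recycling, itself raises a signal that initiates recycling, probably through oxidative stress, so drug-treated controls are already stimulated.

Here the oxygenase destroys heme, and its promoter leaks. A little enzyme may affect the two genotypes differently, and chemistry would faithfully confirm the altered levels. We could therefore credit the gene with keeping heme high when it does the opposite.

We can conclude only that the mutant has less heme when both strains carry the sensor. Uninduced cells are not sensor-free: a transporter mutant's deficit can pass all these checks and become an excess without the construct, although leakage is unproven as the cause. Before annotating, grow both genotypes with empty vector alongside the others, measure heme chemically per unit biomass, and use that mutant-to-wild-type ratio.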